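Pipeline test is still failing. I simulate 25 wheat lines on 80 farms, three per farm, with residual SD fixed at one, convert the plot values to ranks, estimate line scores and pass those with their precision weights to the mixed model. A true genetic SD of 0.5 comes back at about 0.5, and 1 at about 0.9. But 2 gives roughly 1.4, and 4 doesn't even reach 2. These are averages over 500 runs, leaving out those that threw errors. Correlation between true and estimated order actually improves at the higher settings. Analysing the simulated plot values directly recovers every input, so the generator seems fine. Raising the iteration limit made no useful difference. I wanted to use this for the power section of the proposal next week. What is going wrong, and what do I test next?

Your ranks are most likely saturating, with only about ten replicates per line. At high genetic SD the better line almost always wins, so order improves while information about gap sizes disappears. Extreme lines then get huge standard errors and almost no weight, which trims both tails and pulls genetic SD down even when the code is correct. Dropping failed runs may add bias, since these probably have the widest spread.

Test in this order:

1. Count failures at each setting and compare their realised genetic SDs with those of successful runs. Look for lines or groups that never lose or never win, which have no finite unpenalised estimate however long you iterate. Keep them in, since deleting them also trims the spread.

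2. At SD 4, plot estimated scores and their variances against true scores. Variances that explode at both ends point to the weighting. If the scores are compressed, weaken any prior or pseudo-rankings. A large shift means that the penalty is setting your scale.

3. Rerun with 250 and about 840 farms, giving 30 and 100 replicates per line. The shortfall should shrink. About 30 generally suffice below SD 2, while more than 100 may be needed above it. These are rough guides, so let your simulation set the number.

4. Rerun without weights, as a diagnostic only. A jump in SD implicates the second stage.

5. Fit a one-stage Thurstonian model with random line effects to about 50 datasets per setting. This is the best candidate fix if you cannot add farms, though intervals will be wide at 4.

For next week, base power on detecting line differences or selecting the best lines at SDs of 0.5 to 1, where recovery is reasonable. Check false positives at zero, count failed runs as non-detections, and state the downward bias above 1. If estimating large variances is an objective, budget for more farms or some measured plots. Otherwise, promise only the order at those settings.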